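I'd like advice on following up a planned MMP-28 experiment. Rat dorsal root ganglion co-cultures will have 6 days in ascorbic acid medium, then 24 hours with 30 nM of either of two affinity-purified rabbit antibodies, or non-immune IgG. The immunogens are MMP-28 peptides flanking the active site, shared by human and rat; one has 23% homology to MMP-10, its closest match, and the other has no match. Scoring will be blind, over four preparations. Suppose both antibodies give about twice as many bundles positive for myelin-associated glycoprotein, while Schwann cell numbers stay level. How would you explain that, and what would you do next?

The comparison depends on what your two antibodies bring to the wells that non-immune IgG does not. One possibility is binding to another protein, particularly a related metalloproteinase. But 23% homology over a peptide is weak grounds for cross-reaction with MMP-10, and the second peptide has no match. Two antibodies against different sequences would each need an unintended target producing the same doubling, which is much less likely than their sharing MMP-28.

The preparations could also differ in preservative, elution buffer or endotoxin, which would not cancel against IgG from another source. However, 30 nM is only about 4.5 μg/ml, roughly a 200-fold dilution of a typical stock. Carryover at that level is unlikely to double a differentiation marker while leaving Schwann cell numbers unchanged, and matching the buffers is easy.

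Finally, the treatment antibodies may remain bound in the cultures, whereas control IgG washes away. An anti-rabbit secondary could then make them look like myelin-associated glycoprotein (MAG). This matters only if your detection recognises rabbit IgG, so a mouse anti-MAG with a cross-adsorbed secondary disposes of it.

I would read the result as neutralisation of endogenous MMP-28, which normally restrains entry into myelination. With level cell numbers and only 24 hours of treatment, the likeliest explanation is that existing Schwann cells turn on MAG sooner. Next, confirm that both antibodies inhibit recombinant MMP-28 and that preabsorption with the matching peptide abolishes the culture effect. Then knock down MMP-28, which should reproduce the increase and leave the antibodies little further effect, and add active enzyme, which should do the opposite. Follow longer cultures with myelin basic protein staining and electron microscopy to learn whether the early gain yields more compact myelin or simply earlier myelin.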